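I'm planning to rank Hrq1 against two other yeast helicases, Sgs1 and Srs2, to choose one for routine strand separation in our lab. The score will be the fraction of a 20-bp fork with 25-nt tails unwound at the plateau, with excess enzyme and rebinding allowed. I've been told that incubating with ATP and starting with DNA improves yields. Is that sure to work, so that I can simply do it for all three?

For Hrq1 on your fork, yes. Expect about twice the yield of the traditional DNA-first reaction, though still short of complete unwinding. The benefit holds whether your preparation is monomeric or oligomeric. It hasn't been shown for Sgs1 or Srs2, so you can assume neither a gain nor indifference. Using DNA first throughout would shortchange Hrq1, while using ATP first throughout would score the others under an untested condition.

1. Set aside one batch of each helicase, and use a single fork stock for everything.

2. For Hrq1, use final concentrations of 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Use these for the others too if they tolerate them. Any buffer adjustment must apply to both of that enzyme's reactions.

3. Prepare an ATP-first reaction for each protein. Incubate it with ATP and MgCl2 for 5 min at 37 °C, and start the clock on adding fork.

4. Beside it, incubate the same protein with fork and MgCl2 for the same time at the same temperature, and start with ATP. This pairing matters most, since a twofold change in one score could rearrange your ranking.

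5. Sample until the curves flatten. Calculate released strand as a fraction of total labelled DNA, correcting for an enzyme-free blank. Don't treat the ATP-first rates as preloaded single-turnover rates, because they include the time taken to bind DNA.

6. Choose an order for each helicase. Take ATP first where it gives more product. Where it doesn't, retain DNA first, and if that yield is poor, look into reannealing, inactive protein or exhausted ATP.

7. Tabulate both plateaus for each enzyme, labelled by order. Rank the three on the orders chosen in step 6, and put the winner into your routine protocol with its mixing order written in.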